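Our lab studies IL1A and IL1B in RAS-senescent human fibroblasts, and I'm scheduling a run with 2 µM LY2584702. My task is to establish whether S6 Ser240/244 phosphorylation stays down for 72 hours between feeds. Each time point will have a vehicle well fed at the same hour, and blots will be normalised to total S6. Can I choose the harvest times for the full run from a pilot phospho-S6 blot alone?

Fresh serum stimulates S6 phosphorylation, but your vehicle wells share the feeding schedule, so that is covered.

What catches my eye is a design built around a marker of drug activity. That can mislead when the marker stands in for a separate outcome, because the two needn't move together. Your lab's cytokines are a case in point. For unknown reasons, LY2584702 suppresses phospho-S6 yet barely lowers IL1A and IL1B, while knocking down either S6 kinase lowers cytokines with little change in the band. A cytokine experiment would have to allow for a far smaller effect than knockdown gives.

Your question, however, is about the phosphorylation itself. The transcripts may well respond weakly in your wells, and that cannot change whether the band has returned by 72 hours. Go ahead with the pilot at 24, 48 and 72 hours, and place the full run's harvests around any rebound.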